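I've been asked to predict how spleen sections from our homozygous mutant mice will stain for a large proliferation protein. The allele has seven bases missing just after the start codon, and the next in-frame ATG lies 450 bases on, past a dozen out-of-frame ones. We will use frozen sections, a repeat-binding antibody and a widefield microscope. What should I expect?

My instinct says darkness, but this lesion obstructs production without removing the source. A trickle can get past an obstruction, and a sensitive test makes much of it. E. coli lacking an enzyme that supplies a surface sugar still leaks potassium almost normally when attacked by a protein needing that sugar, possibly because a little sugar remains.

Here the trickle would be translation, and the amplifier is an antibody binding each molecule repeatedly. If I promise darkness, we'll write off any glow and overstate the knockout.

I'll predict that faint, real staining is possible, especially in dividing cells. Such alleles can yield up to about 10% of normal protein, probably by downstream initiation, despite all those ATGs and even when discovery proteomics sees no peptides. That is known from just one protein, so ours could leak more or not at all. I'll request an independent null, verify that it lacks the transcript, and stain it alongside. Any glow stays provisionally real unless the null matches it across replicates.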